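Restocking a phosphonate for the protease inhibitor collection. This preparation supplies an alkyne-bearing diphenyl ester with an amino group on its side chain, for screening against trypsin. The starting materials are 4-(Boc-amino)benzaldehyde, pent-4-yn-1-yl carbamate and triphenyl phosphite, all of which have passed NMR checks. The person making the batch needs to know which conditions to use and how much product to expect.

Boc fails with flexible lysine-type aldehydes, which can cyclise and are better masked as azides. This aniline nitrogen is held across a rigid ring from the aldehyde, so standard protection is appropriate.

1. Condense the components with catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, since these conditions suit triphenyl phosphite.
2. Budget for roughly a third to a half of theoretical yield, and confirm this on a small batch because examples are few.
3. Remove Boc with trifluoroacetic acid, then check by NMR and mass spectrometry that the alkyne and esters survived.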